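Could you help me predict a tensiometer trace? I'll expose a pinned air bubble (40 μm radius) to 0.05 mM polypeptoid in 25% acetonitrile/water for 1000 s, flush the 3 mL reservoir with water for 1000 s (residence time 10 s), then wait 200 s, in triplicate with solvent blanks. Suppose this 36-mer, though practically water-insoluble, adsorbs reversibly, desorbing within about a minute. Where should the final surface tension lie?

A pinned-bubble tensiometer gets surface tension from the pressure jump across the interface and the bubble's radius, using γ = ΔP·R/2. The reading reflects both the solvent and whatever is adsorbed. A reversibly adsorbed layer persists only while dissolved molecules replace those that leave, so it empties when the surrounding solution is replaced with clean liquid.

Your flush lasts 100 residence times and passes about 300 mL through the cell, leaving essentially no acetonitrile or dissolved polypeptoid in a well-mixed reservoir. Could poor water solubility keep the layer in place anyway? That would require desorption to be slow compared with the rinse, whereas you have specified about a minute, and the flush lasts roughly 17 times longer. The water also has very little to carry away from the bubble, since a monolayer that size amounts to roughly tens of picograms at most.

The final tension should therefore be that of clean water, about 72 mN/m at room temperature, matching your rinsed solvent blanks within replicate scatter.

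During exposure, expect the trace to fall from the mixed-solvent value, roughly 40 mN/m, to the extent that the polypeptoid adsorbs. It should climb steeply over the first tens of seconds of flushing as the acetonitrile leaves, finish rising within several minutes as the layer desorbs, and stay flat through the final 200 s.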